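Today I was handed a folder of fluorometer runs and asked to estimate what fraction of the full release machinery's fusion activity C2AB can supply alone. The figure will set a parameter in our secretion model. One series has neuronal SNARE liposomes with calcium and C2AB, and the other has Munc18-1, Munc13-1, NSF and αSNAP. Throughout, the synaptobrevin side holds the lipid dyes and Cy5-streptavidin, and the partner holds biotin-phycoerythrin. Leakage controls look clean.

I could divide one plateau by the other, but both would have to represent fusion. Every run here uses one labeling orientation. C2AB signals can drop sharply when the probes change sides, whereas the Munc18-1, Munc13-1, NSF and αSNAP reaction tends to be nearly symmetric. The bias therefore need not cancel in my ratio, and the model would inherit it. Clean leakage controls cannot settle this.

I need both reactions run in both orientations. I will request fresh batches of the existing pair, plus a pair with the dyes and Cy5-streptavidin on the syntaxin-1–SNAP-25 side and biotin-phycoerythrin on the synaptobrevin side. Corresponding batches must match in size, lipid concentration, protein incorporation and probe spectra, and we need independent preparations to judge the scatter.

If the orientations agree for each reaction, I can calibrate the signals and estimate the fraction. If they disagree, I will report both and leave the parameter undetermined. Averaging would not rescue it, since neither orientation is necessarily right, and there is no general correction factor to borrow.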